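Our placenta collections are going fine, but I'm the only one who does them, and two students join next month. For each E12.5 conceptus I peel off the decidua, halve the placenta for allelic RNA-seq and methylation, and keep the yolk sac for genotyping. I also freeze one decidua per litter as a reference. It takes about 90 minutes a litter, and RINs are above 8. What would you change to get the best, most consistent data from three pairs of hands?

Your protocol sounds good, so I'd mainly standardise the steps where hands differ. The biggest is decidua removal, because leftover maternal tissue mimics maternal expression. Make a photo guide showing an acceptable peel, and always halve through the cord insertion so both pieces contain similar proportions of labyrinth and junctional zone.

The one real change I'd make is to freeze every conceptus's decidua. It costs only a tube, and gives you a matched reference for any odd sample. Keep a piece of each dam for DNA too. Even matched decidua can undercorrect genes from the thin band of maternal cells that clings to the placenta, because those cells are diluted in the reference. If you're seeking new maternally expressed genes, freeze a few unpeeled placentas in OCT to check candidates for expression in those cells by in situ hybridisation.

Dissect in ice-cold PBS, with a fresh dish and clean forceps for each conceptus, and rinse the yolk sac well. Freeze each sample as you go, since beginners will be slower. Use prelabelled tubes, handle one litter at a time, and have someone else confirm the cross direction. Record operator, embryo stage and time to freezing.

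Have each student watch one litter, then do two or three practice litters with you. Sign them off when their RINs exceed 8 and a decidual marker such as Prl8a2 is as low by qPCR as in your dissections of littermates.

Once they're collecting, spread both cross directions and all experimental groups across the three of you, and mix operators within extraction batches, so that a difference in hands can't pass for biology.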